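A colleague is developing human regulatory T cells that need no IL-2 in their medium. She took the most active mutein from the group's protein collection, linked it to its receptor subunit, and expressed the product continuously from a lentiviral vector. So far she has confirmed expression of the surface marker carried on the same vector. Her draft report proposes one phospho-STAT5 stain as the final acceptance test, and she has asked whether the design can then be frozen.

The design should stay open until it has competed against attenuated muteins. Activity in solution is an unsafe guide to a ligand permanently attached to its receptor. The strongest protein may barely lift cells above starvation, while a far weaker one keeps them signaling and dividing. Premature engagement followed by receptor disposal is a possible, unproven cause. Support for this reversal is narrow and comes from mouse cells, so she needs a human screen and cannot assume that the weakest will win.

The main revision is to build a grid. Its rows should be muteins from strong to very weak, including selective ones previously rejected. Its columns should be glycine-serine and CD25-derived linkers long enough to bridge the modeled termini. A single column could mislead her, because a linker that suits one ligand can silence another.

She should culture the grid without cytokine beside fed and starved controls. Phospho-STAT5 should be measured at first expression, roughly 15–18 hours after transduction if her vector allows, and near day three. Marker-negative cells in the same wells will reveal any bystander activation.

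The acceptance test must also change, as a brief signal can pass a useless construct. She should divide the marker-positive fraction on withdrawal day five by the day-one fraction, and favor high ratios backed by Bcl-2 expression and dye dilution.

Poor performers need a diagnosis before anyone tightens binding. Signal that peaks and falls while Socs2 and Cish rise points toward feedback. If signal and those genes stay low despite transgene RNA, the block is probably upstream, and she should compare surface with total fusion protein. Her marker cannot establish how much receptor is present.

Before freezing the design, she should confirm preserved responses to native IL-2 and other common gamma-chain cytokines. She should also restrict expression to the regulatory lineage, since contaminating autoreactive conventional cells could become more destructive.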